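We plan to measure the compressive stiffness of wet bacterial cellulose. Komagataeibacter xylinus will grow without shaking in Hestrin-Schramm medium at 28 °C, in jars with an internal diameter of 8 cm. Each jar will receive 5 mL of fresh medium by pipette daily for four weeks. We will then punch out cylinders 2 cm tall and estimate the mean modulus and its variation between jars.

Fix stainless steel mesh with a 1 mm aperture at the liquid surface of every jar at inoculation. The planned 5 mL spreads over about 50 square centimetres to a depth of only 1 mm, yet that daily addition is enough to submerge a free-floating pellicle. Without support, the punch would deliver piles of unbonded sheets, and their modulus would not describe a continuous gel. With the mesh, the same feed builds one cohesive slab.

The aperture is chosen for attachment and release. Cellulose doesn't adhere at 0.18 mm, while at 2 mm it anchors so tightly that harvesting wastes more of the specimen.

Feeding will begin once the first pellicle has formed in the mesh, which will stay in position throughout. Four weeks of feeding should give somewhat less than 28 mm, so each jar will have at least 4 cm of headspace.

We will peel each slab free, punch and trim the cylinders, and average their moduli within each jar. We will report the mean and standard deviation of those jar averages.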